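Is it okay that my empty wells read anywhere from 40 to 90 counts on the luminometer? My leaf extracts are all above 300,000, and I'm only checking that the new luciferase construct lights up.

Yes, that's fine. Readings of 40 to 90 counts are ordinary background noise, and your extracts are more than 3,000 times the highest blank, so the construct clearly lights up.

If you delivered it with Agrobacterium and the luciferase has no intron, the bacteria can contribute some signal, which you can check by assaying the suspension alone. Otherwise, note your settings and carry on.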